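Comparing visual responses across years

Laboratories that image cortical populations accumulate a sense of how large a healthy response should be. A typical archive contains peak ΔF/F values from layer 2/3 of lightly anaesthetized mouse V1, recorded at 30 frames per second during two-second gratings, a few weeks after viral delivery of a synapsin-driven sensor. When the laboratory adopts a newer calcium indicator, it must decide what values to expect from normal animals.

Single-spike sensitivity is a poor guide to this decision. All three jGCaMP8 variants outperform jGCaMP7f for one spike, yet their grating peaks are roughly 0.4 (8f), 0.85 (8m) and 1.9 (8s) times as large. A grating evokes a train of spikes, during which a rapidly decaying, more linear sensor probably builds up less signal. Its peaks can also pass between successive frames. The share of each effect is uncertain, so faster acquisition need not abolish the difference.

Norms should therefore be transferred using measurements made with a matching stimulus, frame rate and analysis:

New benchmark = old benchmark × (new indicator's factor ÷ old indicator's factor).

Here jGCaMP7f has a factor of 1. Moving from jGCaMP8s to jGCaMP8f, for example, should leave about one fifth of the former amplitude.

These factors have a narrow evidence base and predict only a centre. Healthy animals expressing the new sensor provide both a check and the limits of normal. Responsive cells should be selected statistically, since an old amplitude floor penalizes smaller signals. Other preparations, including awake animals, require fresh ratios.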